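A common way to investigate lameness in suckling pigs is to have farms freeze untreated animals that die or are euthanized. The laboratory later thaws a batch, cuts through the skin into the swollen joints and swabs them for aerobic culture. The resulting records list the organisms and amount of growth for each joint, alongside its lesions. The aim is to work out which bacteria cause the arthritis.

Disinfect the skin with 70% alcohol before flaming it. The reason follows from the swab's route.

A plate grows whatever lived in the joint plus whatever came in from the skin. Thawing gives skin bacteria time to multiply, and brief heat can miss those sheltered by hair and folds. A liquid can wet some of these places, so adding alcohol should reduce the second contribution. Expect roughly half as many mixed cultures, although the evidence for that size is thin.

Thaw cold, clean the site, apply alcohol, let it evaporate and remove the bottle and wipes. Flame for 2–4 seconds, incise with a fresh sterile blade and swab the synovial membrane, avoiding the cut edges.

The skin still contributes, so you need a measure of background growth. Sample a normal-looking opposite joint the same way, doing it first to avoid carrying pus across. A cause of arthritis should be distinctly commoner in diseased joints, though some controls will also be infected. To check your preparation, divide mixed cultures by joints sampled in each group.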